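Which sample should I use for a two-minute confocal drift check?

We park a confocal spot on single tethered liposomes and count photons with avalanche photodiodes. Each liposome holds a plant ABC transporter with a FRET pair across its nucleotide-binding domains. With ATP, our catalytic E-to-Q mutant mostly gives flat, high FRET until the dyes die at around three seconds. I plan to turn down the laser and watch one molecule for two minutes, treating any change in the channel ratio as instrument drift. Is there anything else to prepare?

Your traces last only three seconds, so a transporter that reopened every half minute would usually look just as flat. E-to-Q mutants can open without hydrolysis. Some hold for many minutes, but others, including bovine MRP1, last no longer than wild type. You could end up calling protein motion drift.

Compare the mutant, wild type with 1 mM orthovanadate, and untrapped wild type, keeping 5 mM Mg-ATP and saturating substrate accessible to each. Vanadate leaves some transporters mostly open, so it needs testing too.

Wait until the high-FRET fraction plateaus, then dim or shutter the laser so that traces outlast both the untrapped dwell and your two minutes. Report and exclude molecules that never close. Measure closed occupancy and dwell time, obtain k_bleach from irreversible losses, and calculate 1/τ_closed = 1/τ_observed − k_bleach.

Choose a trap only if it clearly outlasts the control. For even half the molecules to stay closed for 120 seconds, you need τ_closed above 120/ln 2, or about 170 seconds. If both fail, check drift with labeled duplex DNA.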